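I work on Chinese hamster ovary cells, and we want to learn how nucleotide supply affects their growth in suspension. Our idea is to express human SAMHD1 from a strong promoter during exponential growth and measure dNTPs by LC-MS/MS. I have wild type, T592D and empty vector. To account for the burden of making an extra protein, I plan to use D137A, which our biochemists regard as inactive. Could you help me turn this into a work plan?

The most useful change is to make D207N your burden control. D137A damages an allosteric site, and although that cripples the isolated enzyme, it can leave partial activity in an overexpressing cell. Subtracting its effect as protein burden could remove some of the very nucleotide effect you want to measure.

1. Write down predictions by type of defect. D207N breaks catalysis and should resemble vector. D137A weakens activation and should fall between vector and wild type. T592D mimics a regulatory phosphorylation and should resemble wild type.

2. Try all five constructs at small scale, adjusting DNA until the four proteins are equally abundant. These expectations rest on limited work in human cells, and not every lab sees the same thing, so let this run tell you whether they apply to hamster cells and how large the gaps are.

3. Convert each dNTP measurement to retained depletion: R = (vector − mutant) / (vector − wild type). A mutant that does nothing scores zero, and one that equals wild type scores one. Repeat the transfections independently, put an interval on R, and compare each mutant with both references. Because cells also make and use dNTPs, R is not a percentage of catalytic activity.

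4. Where a supposedly inactive mutant scores above zero, look for the reason. Reduce expression toward native levels to see whether abundance is compensating. Repeat with hamster SAMHD1 knocked out to see whether the host protein contributes. Both are only possibilities at present.

5. Before scaling up, establish that D207N really is close to zero, and rank the extracts again using a single-nucleotide incorporation assay.

6. Record growth as its own endpoint. A construct that leaves growth untouched may still be hydrolyzing dNTPs, so a normal growth curve cannot stand in for the pool measurement.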